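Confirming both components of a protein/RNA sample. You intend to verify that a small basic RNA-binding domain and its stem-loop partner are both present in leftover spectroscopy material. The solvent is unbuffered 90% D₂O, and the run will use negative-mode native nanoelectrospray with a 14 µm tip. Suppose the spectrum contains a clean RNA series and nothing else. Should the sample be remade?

Suspect the solvent first. In these conditions, heavy water can wipe out a plentiful protein's signal and leave the RNA visible.

Reverse the polarity to positive, or exchange some sample into H₂O, and look again. To test for solvent bias, compare negative-mode spectra of H₂O and D₂O aliquots that are otherwise identical, looking for much more loss than isotope broadening would cause.

Tips near 1 µm reduce the loss for protein on its own, but are only something to try with mixtures. Keep the sample if H₂O or positive mode reveals the protein.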